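Dear Mira,

Sugar surfactants have bulky heads, which probably form an extra layer where oil meets water. Neutron scattering fits that allow only one blurred boundary omit that layer, and can report too much interface while matching the data nicely.

Geneticists dating a population's spread from DNA differences often allow just one expansion. If there were two, the fitted date follows the dominant signal, yet the model can still pass its test. Here, and probably in the scattering fits too, an imposed structure distorts the estimate.

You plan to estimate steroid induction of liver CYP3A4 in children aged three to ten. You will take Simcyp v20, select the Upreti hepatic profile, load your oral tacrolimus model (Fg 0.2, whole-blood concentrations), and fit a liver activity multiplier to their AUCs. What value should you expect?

You too are adjusting one contribution while imposing another, so errors in the second will land in the first. Your single boundary, or single expansion, is the gut curve. If it supplies too little metabolism, the multiplier will come out high, exaggerating induction.

In v20, Upreti comes with no intestinal ontogeny, whereas Salem comes with a maturing gut. Default Upreti can overpredict AUC about twofold, though evidence is thin and laboratories disagree. Check by refitting with three explicit gut curves: maturing, flat, and a copy of Upreti's hepatic parameters. Hold CYP3A5 ontogeny fixed and export Fg by age. If the multiplier moves appreciably, report its range and say that these data cannot isolate induction.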